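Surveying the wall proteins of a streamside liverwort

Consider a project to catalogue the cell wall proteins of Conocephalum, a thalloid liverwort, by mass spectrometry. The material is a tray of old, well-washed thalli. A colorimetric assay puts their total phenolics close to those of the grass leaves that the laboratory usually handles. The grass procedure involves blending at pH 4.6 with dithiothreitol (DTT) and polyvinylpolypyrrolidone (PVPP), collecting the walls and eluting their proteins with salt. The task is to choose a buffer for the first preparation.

The important decision is whether to include tris(2-carboxyethyl)phosphine (TCEP), because it must be present before the cells break. In the related liverwort Marchantia, acidic extracts can turn almost black despite DTT and unremarkable total phenolics. Oxidized phenolics attach to proteins and hinder identification, and subsequent gel filtration leaves the color behind in the sample. Wall-retained phenolics and abundant oxidases are the probable causes. DTT is also sluggish in acid, whereas TCEP stays active.

Prepare 5 mM sodium acetate containing 0.4 M sucrose and about 1% PVPP. Immediately before use, add 10 mM TCEP, 20 mM DTT and protease inhibitors. Restore the pH to 4.6, since TCEP hydrochloride lowers it sharply. Blend at 4°C, then continue with the normal sucrose washes and salt elution. A light brown extract giving distinct SDS-PAGE bands is satisfactory.

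Support for this treatment comes from Marchantia alone, and a gain in yield has not been demonstrated. For Conocephalum, therefore, first process small portions of the oldest thalli with and without TCEP. Keep the original buffer if it already gives pale extracts and clear bands.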